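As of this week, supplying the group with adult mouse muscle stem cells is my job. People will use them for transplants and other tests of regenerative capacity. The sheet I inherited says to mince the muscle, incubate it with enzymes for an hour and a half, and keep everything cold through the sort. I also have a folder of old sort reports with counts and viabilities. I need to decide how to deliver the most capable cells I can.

All the care on this sheet begins after the warm step, yet that step is where the harm starts. Dissociation turns on p38 and JNK inside 40 minutes, nudging the cells to activate or die. Ice at minute 90 is too late. I need to suppress both kinases from dissection onwards and roughly halve the incubation.

On the day, I will add SB202190 to 10 µM and SP600125 to 2.5 µM from DMSO stocks. That full dose goes into every solution through to the collection tube, except the harvest buffer and washes, which get a tenth.

I will harvest into HBSS with antibiotics and 0.2% BSA. For mincing, I need 2 mg/mL collagenase A and 3 mg/mL dispase II, supplemented with 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂. Digestion will be two 20-minute rounds at 37 °C, gently shaken at 10-minute intervals. Between rounds I will let the tissue sink, remove the freed cells to ice-cold HBSS/BSA, and replace the enzyme solution.

Next I pool, strain at 40 µm, spin for 10 minutes at 300 × g, lyse erythrocytes for 10 minutes and wash. Antibodies go on for 45 minutes on ice. My gate is live, lineage-negative and SCA1-negative, then positive for both CD34 and α7-integrin.

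To see whether it works, I will process some muscle with DMSO only. Protected cells should finish digestion with less phospho-HSP27 and phospho-c-JUN. After sorting, I expect more Pax7 and Calcr RNA, less Myod1 and Cdkn1a, and roughly double the number dividing by 48 hours. Fos will still rise and PAX7 protein will still dip early, so neither should alarm me.

The transplant evidence is slim, so we should confirm the benefit in our own hosts. Anyone wanting truly quiescent cells will need muscle fixed before dissociation.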